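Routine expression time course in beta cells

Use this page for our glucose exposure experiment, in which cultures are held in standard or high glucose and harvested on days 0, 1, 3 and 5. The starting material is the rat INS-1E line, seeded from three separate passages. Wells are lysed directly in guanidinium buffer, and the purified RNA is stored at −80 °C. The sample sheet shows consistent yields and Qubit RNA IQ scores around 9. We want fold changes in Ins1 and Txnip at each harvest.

Follow the standard RT-qPCR workflow and keep every time point. Early harvests need special handling when they come from RNase-rich tissue. In neonatal pig islets, for example, RNA from days 0 and 1 is presumed degraded, with an RNA integrity number near 2 to 3, probably because of acinar carryover. The evidence is slim, but IQ can look acceptable on such poorly amplifying RNA, so it cannot clear those samples until validated against electrophoresis. INS-1E is a cell line with no accompanying acinar tissue, so that source of damage is absent here.

1. Thaw the RNA on ice and use RNase-free tips and tubes, since handling is the main remaining risk.
2. Treat with DNase if this was not done during purification, because genomic DNA can add signal.
3. Reverse transcribe 500 ng of each sample with one master mix, so that input and reaction conditions match. Include controls without enzyme to reveal residual DNA.
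4. Run both targets and two reference genes in triplicate, using primers of known efficiency. Add no-template wells to detect contamination, and inspect melt curves for unwanted products.
5. Check that the reference genes hold steady across days and media, because glucose can alter common housekeeping transcripts.
6. Subtract the mean reference Ct from each target Ct to obtain ΔCt, which corrects for small loading differences. Subtract the same passage's day 0 ΔCt to obtain ΔΔCt.
7. Calculate fold change as 2^(−ΔΔCt) when efficiencies are close to 100%. Otherwise use an efficiency-corrected calculation, since this formula assumes doubling in every cycle.
8. Compare the two media at each harvest with passages as the replicates, because repeated PCR wells measure only technical variation.
9. Record that RNA was screened by IQ and that integrity was not confirmed electrophoretically, so readers know what was measured.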